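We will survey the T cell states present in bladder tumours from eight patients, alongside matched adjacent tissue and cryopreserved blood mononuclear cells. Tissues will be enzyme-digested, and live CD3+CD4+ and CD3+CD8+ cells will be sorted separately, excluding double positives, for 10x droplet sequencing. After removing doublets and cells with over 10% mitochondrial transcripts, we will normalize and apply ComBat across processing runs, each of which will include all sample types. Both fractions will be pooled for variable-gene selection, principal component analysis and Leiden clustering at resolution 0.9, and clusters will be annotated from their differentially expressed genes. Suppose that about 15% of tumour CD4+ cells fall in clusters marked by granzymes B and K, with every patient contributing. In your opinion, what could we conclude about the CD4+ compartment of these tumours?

Let's start with what the clustering relies on, which is that neighbouring cells have similar expression. We are pooling CD4+ cells with many cytotoxic CD8+ cells, so the CD8+ cells will help define the axes and could draw borderline CD4+ cells into their clusters. But pooling cannot give a cell granzyme transcripts. To erase the finding, most of that 15% would have to lack the programme that chiefly defines those clusters. Some boundary cells may move, but wholesale misplacement is unlikely. We can confirm this by inspecting uncorrected granzyme counts in the CD4+ fraction, and the cells need not form a separate cluster on their own for that expression to be real.

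Could they be stray CD8+ cells? We assigned lineage by surface protein, excluded double positives and removed doublets. Sorting errors of roughly a percent or two fall far short of 15% across eight patients.

We should also ask about ComBat, which can distort biology when batches differ in composition. Here every run contains all sample types, and its gene-wise shifts and rescaling are unlikely to create a coordinated granzyme programme in one subset of cells.

So we can conclude that these tumours contain a recurrent, substantial population of CD4+ T cells with granzyme B or K expression and a cytotoxic-like transcriptional state, making up about 15% of recovered CD4+ cells. The exact fraction depends on digestion and cluster boundaries. Tumour enrichment needs the matched comparisons, particularly with the similarly digested adjacent tissue, while killing and tumour specificity need functional tests.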